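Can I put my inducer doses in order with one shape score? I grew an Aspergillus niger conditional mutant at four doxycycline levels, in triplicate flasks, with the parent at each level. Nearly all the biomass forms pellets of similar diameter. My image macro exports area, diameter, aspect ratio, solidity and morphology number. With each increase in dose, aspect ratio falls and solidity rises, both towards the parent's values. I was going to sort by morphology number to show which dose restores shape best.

Calculate the mean morphology number (MN) for each flask, then sort the doses by their distance from the parent at the same doxycycline level. The smallest gap marks the best recovery of shape. Estimate intervals with flasks as the replicates, and report a tie wherever you cannot separate neighbouring doses.

Your macro should be using MN = 2√A × S / (√π × D × AR), with area A, solidity S, maximum diameter D and aspect ratio AR. For roughly elliptical pellets, that comes close to (S/AR)^1.5.

The score causes trouble when S and AR fall together. This can happen if normal hyphae return in patches, roughening a pellet's edge while its body becomes rounder. The changes cancel, and the doses then have to be ranked on the separate measurements.

You describe solidity rising as aspect ratio falls, so both changes push MN towards the parent and nothing cancels. Your diameters are also similar and there is little dispersed growth for the score to overlook. Go ahead with the sort you planned.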